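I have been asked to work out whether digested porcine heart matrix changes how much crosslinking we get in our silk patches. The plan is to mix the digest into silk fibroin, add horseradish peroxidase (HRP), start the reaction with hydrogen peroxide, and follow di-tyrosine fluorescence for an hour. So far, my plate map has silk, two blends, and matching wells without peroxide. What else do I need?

I need matrix-only wells at both concentrations, with identical HRP and peroxide doses. Matrix background can fall for roughly ten minutes once the reaction starts, and further with more peroxide. My starting read and peroxide-free wells would both miss that loss.

Heart digest may behave differently, so I'll look for the dip first. If it appears, I'll zero those wells at their averaged minimum and record the drop separately. From then onward, I'll compare each baseline-subtracted blend with baseline-subtracted silk plus the rezeroed matrix curve, without assuming the components add up.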